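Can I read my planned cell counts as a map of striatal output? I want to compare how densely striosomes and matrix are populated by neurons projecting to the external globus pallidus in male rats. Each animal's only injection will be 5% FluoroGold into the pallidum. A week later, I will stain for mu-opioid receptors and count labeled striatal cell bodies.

Yes. That reading would be unsafe with pallidal AAV1-Flpo and a striatal reporter, which label nearly only matrix cells, resembling the incoming boutons. That viral result varies between labs and calls for a local comparison with bouton and retrograde maps.

Your rats receive only FluoroGold, a conventional retrograde tracer, so neither viral spread nor viral preference can shape your counts. Confirm that the deposit stays within the pallidum, sample equal areas of each compartment, and report the labeled cells as neurons projecting to the injection site.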